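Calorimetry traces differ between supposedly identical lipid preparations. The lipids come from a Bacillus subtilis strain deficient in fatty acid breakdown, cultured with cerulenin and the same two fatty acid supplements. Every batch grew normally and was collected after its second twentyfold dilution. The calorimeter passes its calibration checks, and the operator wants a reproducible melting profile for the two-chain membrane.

Collection after only two dilutions is the clue. Although arithmetic predicts 0.25% carryover, native chains can persist much longer and alter melting. Regrow the cells, expecting five to eight 1:20 passages, a tentative range that you must verify. Check methyl esters by GC/MS after each passage, and collect only once chains absent from the supplement meet your tolerance. Alongside every passage, incubate cells with cerulenin but no supplement. If they grow, retitrate the inhibitor. If they do not, you still need GC/MS, because weak synthesis can escape this control.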